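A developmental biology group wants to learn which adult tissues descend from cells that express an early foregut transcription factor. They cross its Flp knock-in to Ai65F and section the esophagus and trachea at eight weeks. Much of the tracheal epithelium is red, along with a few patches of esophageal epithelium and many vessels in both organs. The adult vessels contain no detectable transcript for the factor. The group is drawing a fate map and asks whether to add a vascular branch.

The proposed branch rests on tracheal and esophageal vessels in Ai65F, which, like bladder and other gut vessels, can make tdTomato without Flp. It is probably background.

Consider how a cell turns red. Let r be the probability that Flp removed the stop cassette in that cell or an ancestor. Let b be the probability that the reporter, which has its own promoter, is active anyway. Assuming independent routes, the red fraction is

P = r + (1 − r)b.

A conventional fate map assumes b = 0. Yet r = 0 with substantial b also produces red vessels lacking adult transcript, in mouse after mouse. Only removing the driver isolates b, which leads to this procedure.

1. Measure b in reporter-only mice with matched copy number, staining and exposure. Because b varies between organs, examine each one being mapped.

2. Compare P with b separately for epithelium and vessels, because it also varies between cell types.

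3. Where they are similar, omit the branch and report Flp-independent labeling. Expression there would require independent evidence, such as embryonic in situ hybridization.

4. Consider ancestry only where labeling clearly depends on Flp.

5. Allow for expressing cells that never recombine. Assay single-cell transcripts in red and dark cells of each tissue while the gene is active. With D double-positive cells, L labeled cells and A assay-positive cells, predictive value is D/L and sensitivity is D/A. Sensitivity could be high in trachea and low in esophagus, so dark epithelium cannot yet be excluded from the lineage.

6. Where labeling is sparse, confirm any culture-based validation in intact tissue and try a second reporter. Similar sparseness implicates the driver. Whether homozygosity would help remains untested.

No dependable value of b can be borrowed, since the evidence is qualitative and comes from one laboratory. If the group's matched controls have dark vessels, the vascular branch deserves investigation.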